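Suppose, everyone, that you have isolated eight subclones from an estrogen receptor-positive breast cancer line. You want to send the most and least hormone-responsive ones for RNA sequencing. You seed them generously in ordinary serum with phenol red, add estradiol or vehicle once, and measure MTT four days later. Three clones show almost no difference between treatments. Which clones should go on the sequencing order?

Those readings arise from cells responding both to your hormone and to their own accumulated secretions, which blunt estradiol stimulation. A flat clone may therefore be responsive, and you could sequence the wrong groups. Background estrogen is probably too low to explain it. Before ordering, reseed near 10,000 cells/mL. After overnight attachment, completely replace the medium with fresh estradiol or vehicle medium, and repeat daily. Extra doses and top-ups leave the secretions behind. The benefit varies among clones, so rank them afresh, each against its own vehicle, and confirm by counting.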